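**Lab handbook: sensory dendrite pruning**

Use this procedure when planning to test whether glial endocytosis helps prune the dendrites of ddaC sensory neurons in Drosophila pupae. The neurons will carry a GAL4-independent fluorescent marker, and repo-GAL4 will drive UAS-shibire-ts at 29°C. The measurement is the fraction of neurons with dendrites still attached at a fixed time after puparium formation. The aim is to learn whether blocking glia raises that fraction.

1. **Start three crosses together.** Use driver × shibire, driver × background, and shibire × the same background, with the marker in each. Never postpone the second. At muscle 4 neuromuscular junctions, heterozygous repo-GAL4 alone leaves half or more undismantled after 7 h at 29°C, while UAS-only animals are nearly normal. That can explain most of an apparent shibire effect. The effect is established at those junctions, so for dendrites you must measure the baseline yourself.

2. **Rear at 18°C and shift white pupae to 29°C.** Shared handling keeps temperature history from differing among genotypes.

3. **Score several animals per genotype blind at the chosen time.** Knowing the genotype can sway borderline calls.

4. **Compare the controls before anything else.** Continue if both show similarly little pruning failure. Review staging and scoring if both show a lot. A clear excess in driver-only animals reveals a baseline problem but does not explain it.

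5. **Subtract the driver-only fraction from the experimental fraction.** Subtracting the UAS-only fraction would count any driver effect as a result of blocked endocytosis.

6. **Check the room left below 100%.** The control exposes a baseline without removing it. A rise from a high baseline to total failure may reflect a glial role, but hides its strength.

7. **If room is short, run a time course through head eversion.** Record that landmark and gas bubble formation, because equal hours need not mean equal development. If the driver's excess disappears at equal stages, analyze all genotypes that way, shibire included.

8. **If the excess survives stage matching, try backcrossing or another glial driver.** Neither is known to solve the problem, so repeat both controls with the new stock.

9. **Report all three genotypes.** Readers need to see the baseline. Draw the conclusion about shibire from its margin over the driver-only animals.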